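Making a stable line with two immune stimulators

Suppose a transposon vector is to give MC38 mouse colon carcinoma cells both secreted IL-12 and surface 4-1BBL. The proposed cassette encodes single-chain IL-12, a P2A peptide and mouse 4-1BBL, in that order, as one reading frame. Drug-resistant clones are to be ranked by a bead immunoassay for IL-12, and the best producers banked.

Secretion cannot vouch for surface display. In plasmid-transfected B16-F10 melanoma cultures, 4-1BBL placed after IL-12 and T2A is nearly undetectable on the surface, although IL-12 secretion is good. Whether this carries over to MC38, transposons or P2A is unsettled, but it would mean banking clones without ligand.

Before selecting clones, compare the cassette with separate plasmids and a negative control at equal total DNA. At 48 hours, stain intact cells and assay the medium. If ligand alone is missing, move it first and retest. If both products come within about twofold of separate plasmids, advance to functional testing.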